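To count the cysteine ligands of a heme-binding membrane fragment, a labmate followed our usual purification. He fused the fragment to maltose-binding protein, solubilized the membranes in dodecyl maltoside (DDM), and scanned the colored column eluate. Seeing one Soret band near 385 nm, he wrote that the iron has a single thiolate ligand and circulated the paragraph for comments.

Compare two detergents before stating a ligand count. Divide one membrane batch, extracting half with fresh 1% Triton X-100 and half with 2% DDM, then purify at 0.1% and 0.2%, respectively. Blank each against its elution buffer.

A detergent may disrupt one iron-thiolate bond without releasing heme, so a colored sample can still undercount ligands. If either preparation shows a split Soret near 370 and 450 nm, suggesting two thiolates, test mutants there and report both spectra. Support for preferring Triton is slim, and neither spectrum proves coordination in the membrane.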